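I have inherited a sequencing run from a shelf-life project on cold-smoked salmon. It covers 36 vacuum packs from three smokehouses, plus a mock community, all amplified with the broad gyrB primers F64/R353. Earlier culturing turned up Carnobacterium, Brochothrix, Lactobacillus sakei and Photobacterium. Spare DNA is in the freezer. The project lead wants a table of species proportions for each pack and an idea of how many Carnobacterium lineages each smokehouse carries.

My first instinct is to keep only gyrB, so that I count one gene per genome. But in Firmicutes these primers also amplify its paralogue parE, which provides about 70–95% of Carnobacterium reads, 80% of Brochothrix reads and 30% of L. sakei reads. Proteobacteria yield only gyrB. Filtering would cut my Carnobacterium counts 3- to 20-fold and push the table towards Photobacterium and L. sakei. I need to count both genes.

1. I will extract gyrB and parE from several genomes per expected species, trim them to the amplicon and label them by gene and species.
2. I will assign reads against both genes together, setting cutoffs from the distances within and between species. Strains of one species can share only 94–95% gyrB identity, so 98% could reject true members.
3. I will calculate each abundance as (the species' gyrB + parE reads) / (all gyrB + parE reads in the pack). I will not halve anything. Summing looks like double counting, but parE-dominated species do not tend to come out inflated.
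4. I will calculate parE / (gyrB + parE) for each species in each pack. It should be fairly steady, so swings well beyond 13 percentage points will send me looking for low counts or misassignment.
5. I will count lineages separately for each gene, since one strain can produce a variant of each.
6. I will check the mock and run species-specific qPCR on a subset. I will multiply each proportion by total bacterial load, regress that against the qPCR estimate on log scales and inspect residuals by species.

The losses I expect from filtering are calculated from read shares, with no separate benchmark, and I should remeasure those shares under our PCR conditions. Even summed counts are semiquantitative. Brochothrix can remain badly underestimated and an unfamiliar genus can be missed, so I also want 16S profiles.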